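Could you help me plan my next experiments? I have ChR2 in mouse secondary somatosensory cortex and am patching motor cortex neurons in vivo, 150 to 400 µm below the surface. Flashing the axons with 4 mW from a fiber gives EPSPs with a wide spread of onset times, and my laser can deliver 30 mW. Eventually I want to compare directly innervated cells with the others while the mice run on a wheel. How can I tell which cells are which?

Turn up the light, calibrate with tetrodotoxin (TTX) by itself, and then use onset time in the running mice. You may know the slice recipe that pairs TTX with 4-aminopyridine (4-AP), but you should not need that convulsant. With bright stimulation in vivo, opsin-bearing terminals keep releasing after spikes are blocked, whereas input that depends on a relay neuron drops out.

First, raise your power to about 20 mW at the tissue, over a spot roughly 400 µm wide. At 4 mW, some of your late EPSPs could be delayed direct ones. Gather baseline amplitudes and onsets with single 2 ms pulses and short trains.

Second, while holding the cell, put 1 mM TTX on the craniotomy, following your institution's handling rules. I do mean millimolar. Nobody has established the lowest adequate dose, and a bath-style concentration might spare deep neurons and let indirect input pass as direct. Continue when current injection can no longer make the cell fire.

Third, run the identical stimuli. Call the cell connected if its EPSP remains. Otherwise, write "no detectable direct input," since a faint connection could go unseen.

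Fourth, finish a few recordings with topical NBQX at 20 mM and AP5 at 30 mM, which should erase a synaptic response. Also section the brains and look for labeled somata in motor cortex, because these could masquerade as your projection.

Fifth, after roughly 15 cells, find the pre-TTX latency that best splits the two outcomes. I would expect something near 5 ms, but that figure rests on only a few pathways, so use your own value.

Finally, apply that cutoff without drugs on the wheel, keeping the illumination unchanged. Heavy overlap between the groups means you must stay with TTX. Recalibrate if you go deeper or expression weakens. If you can, check that you recover the known preference of whisker somatosensory input for superficial motor cortex. If a known direct input dies in TTX, troubleshoot light and expression before trying 4-AP.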